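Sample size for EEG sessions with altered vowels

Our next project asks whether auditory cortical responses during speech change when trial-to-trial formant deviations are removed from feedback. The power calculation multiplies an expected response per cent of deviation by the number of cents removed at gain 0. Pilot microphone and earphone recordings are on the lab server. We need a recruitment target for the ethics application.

1. Retrack both recordings independently offline over matching windows, because processing errors leave deviation that logged targets conceal.
2. Compute c = 1200 × log2(F / baseline median) and D = sqrt(c1² + c2²) to put both signals on one scale.
3. Calculate each speaker's R = mean heard D / mean produced D, since residuals are poorly documented across systems.
4. Enter (1 − R) × mean produced D as the cents removed. Gain 0 may remove only half, and halving the expected effect roughly quadruples the required sample.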